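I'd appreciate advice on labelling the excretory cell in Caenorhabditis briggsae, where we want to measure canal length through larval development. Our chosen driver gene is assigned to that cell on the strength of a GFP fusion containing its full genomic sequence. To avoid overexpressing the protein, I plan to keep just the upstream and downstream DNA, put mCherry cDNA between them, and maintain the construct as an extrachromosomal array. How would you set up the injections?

Your evidence for the pattern comes from a fusion containing the native introns, and your mCherry construct removes them. In C. elegans, glb-12 flanks on arrays lose somatic gonad expression without their introns and regain it when these are co-injected separately. Applying that to another gene and species is an extrapolation, but a direct comparison will tell you what to use, whether the fragments act through enhancers or through the makeup of the array.

Amplify all your gene's introns as short products from C. briggsae genomic DNA. Borrowing the C. elegans amounts as a first guess, inject the linear mCherry PCR product at 50 ng/µL with fragments at 2–6 ng/µL, say 2 ng/µL apiece for three. Also inject a fragment-free mix brought to the same total DNA. Raise three lines from each and examine the excretory cell in roughly ten animals per line, however bright the injection marker looks.

Keep the plain construct if it labels the canals well. If only the supplemented lines do, make your length measurements in those.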